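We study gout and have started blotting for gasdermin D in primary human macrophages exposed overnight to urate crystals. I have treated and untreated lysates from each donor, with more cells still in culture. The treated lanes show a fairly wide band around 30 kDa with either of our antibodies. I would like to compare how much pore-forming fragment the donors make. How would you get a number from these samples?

First establish which signal is that fragment. Size and antibody agreement cannot do this, since mycobacteria-infected THP-1 cells can show two gasdermin D bands there, with only one matching it. Whether crystals do likewise needs checking.

Stimulate spare macrophages with LPS (100 ng/mL, four hours) and then nigericin (20 µM, initially 30 minutes), and confirm cleavage. Run this reference beside your samples on a 12% gel, resolving differences of 1–2 kDa. Compare donors using only the co-migrating band divided by actin. If there is just one sharp, aligned band, measure it normally.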